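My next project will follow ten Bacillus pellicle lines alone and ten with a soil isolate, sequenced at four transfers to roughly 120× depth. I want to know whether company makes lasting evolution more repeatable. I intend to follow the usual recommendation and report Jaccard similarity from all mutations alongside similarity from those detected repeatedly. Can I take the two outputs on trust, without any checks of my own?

The step that matters most is comparing the size of the treatment gap between the two versions, and I have to do that on my own data. I can trust the arithmetic: a gene hit briefly in only one line adds to the union in J = |A∩B| / |A∪B| and lowers the score. In B. velezensis pellicles with and without Stutzerimonas degradans, dropping transients raises J in both treatments and the difference loses significance. But that applies to seven time points at 300×, and my sparser, shallower sampling could miss a lasting mutation's second appearance.

I'll start by removing ancestral and synonymous variants and anything below 5% cumulative frequency within a line. One gene set will use all the remaining mutations. The other will use those detected at two or more transfers, including ones that wander up and down.

For each version, I'll subtract mean monoculture J from mean coculture J. I'll then repeatedly reassign whole lines to two groups of ten and see how often the shuffled gap is at least as extreme. Shuffling pairs would be wrong, because each line belongs to several.

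Two checks follow. I'll tabulate every line's share of transient-only genes, count how many recur in other replicates, and see whether those figures follow treatment, depth or batch. I'll also restore high-frequency mutations that first appear at the last transfer and rerun the comparison, since they never had a second chance.

A gap that falls towards zero depended on transients, and more unshared ones in the lower-scoring treatment would point to dilution. A similar gap without significance suggests lost precision and doesn't show equal parallelism. A gap that holds isn't solely due to transients, though it belongs to the entire coculture setup, including mixed DNA and two-genome mapping.

So I'll run both checks, publish both versions, and claim a lasting difference only if the persistent sets back it.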